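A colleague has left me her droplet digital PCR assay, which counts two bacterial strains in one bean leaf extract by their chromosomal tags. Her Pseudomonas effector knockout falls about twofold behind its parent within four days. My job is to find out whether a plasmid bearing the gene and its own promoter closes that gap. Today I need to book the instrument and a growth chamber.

I should book two weeks of infection and make day 14 the deciding harvest, with earlier samples on days 4 and 7. However I count cells, plasmid rescue can be invisible during rapid growth and look complete only deep into the population plateau. Stopping when the gap first opens could condemn a working construct. At every harvest I'll measure knockout and complemented strain, each against the parent, dividing leaf ratios by inoculum ratios. Late recovery counts only if the knockout still trails. This schedule has thin support, so I'll check it against our own growth curve.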